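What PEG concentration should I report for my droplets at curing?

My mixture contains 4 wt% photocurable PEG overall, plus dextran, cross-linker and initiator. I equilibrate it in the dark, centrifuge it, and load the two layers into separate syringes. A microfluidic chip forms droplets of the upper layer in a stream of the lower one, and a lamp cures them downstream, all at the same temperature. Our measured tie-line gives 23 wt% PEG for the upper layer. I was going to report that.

Best answer: Yes, report about 23 wt%. Overall PEG becomes the better guide to polymer content when the whole mixture is vortexed and cured immediately, which apparently leaves the phases partly blended. Your syringes hold layers that are already in equilibrium with each other, and the chip brings them together gently, so the droplets should retain the upper layer's composition. Use the tie-line endpoint as planned, and call it the nominal concentration before gelation, since washing and swelling will change it. For more concentrated droplets, choose a tie-line with a higher endpoint.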